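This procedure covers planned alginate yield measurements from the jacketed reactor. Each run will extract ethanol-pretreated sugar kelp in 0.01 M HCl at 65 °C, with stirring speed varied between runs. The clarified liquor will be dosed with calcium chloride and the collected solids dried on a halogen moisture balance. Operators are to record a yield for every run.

Most operators would record the balance reading as alginate, which probably inflates yield.

1. Wash half of each triplicate pellet and measure dry mass and ash, to see what washing removes.
2. Assay fucose and both uronic acids, because these crude pellets measure only about one-twentieth mannuronic acid or less.
3. Assay supernatants too, because some alginate escapes calcium.
4. Hydrolyse known alginate alongside to estimate recovery.
5. If pellets stay alginate-poor or alginate stays dissolved, ethanol-precipitate the supernatant and try summing, over both solids, 100 × dry mass × recovery-corrected uronic fraction × 0.907 ÷ dry kelp mass.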